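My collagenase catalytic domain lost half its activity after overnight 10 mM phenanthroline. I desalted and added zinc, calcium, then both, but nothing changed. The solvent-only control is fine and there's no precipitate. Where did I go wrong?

My best bet is the choice of chelator, especially if your collagenase is clostridial. Overnight phenanthroline can leave the ColT peptidase domain partly and irreversibly inactivated, perhaps by distorting the zinc site, whereas EDTA inactivation reverses with zinc and calcium together. This doesn't hold everywhere, so check recovery from both chelators on small aliquots.

The protein may also have misfolded while metal-free, especially an MMP collagenase, which has a structural zinc too. Misfolded protein and small aggregates can stay in clear solution.

Two fixable causes are worth checking. Even 1% phenanthroline carryover leaves 100 µM, enough to soak up a small zinc addition. A second desalt or dialysis fixes that. Alternatively, the zinc dose may have been off. Too little won't fill the sites, while tens of micromolar in excess can inhibit. Phosphate or DTT will also tie it up.

To tell these apart, desalt an aliquot and the solvent control into 50 mM HEPES, 150 mM NaCl, 5 mM calcium chloride, pH 7.5. Measure protein in both, because column losses can look like inactivation. Incubate portions with 0, 1, 2, 5 and 10 equivalents of zinc for an hour at room temperature, then compare specific activities. Recovery from desalting alone points to carryover, and recovery with zinc points to incomplete reloading. If it stays at half, a distorted site or misfolding is likely. Gel filtration can reveal aggregates and may recover active monomer, while SDS-PAGE will show any self-cleavage.

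Next time, for a clostridial domain, try 10 mM EDTA overnight at 4 °C. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, then give it and a mock sample 10 µM zinc plus 10 mM calcium for 30 minutes and during the assay. Expect a few-fold rescue, since some activity survives stripping. For an MMP, try 1 to 2 mM phenanthroline at 4 °C with 5 mM calcium throughout. Sample from 30 minutes to a few hours, use the shortest effective treatment and reload promptly. If you only need to show metal dependence, put the chelator directly in the assay.

If this batch won't recover, fresh protein is the easiest fallback. For a domain originally made from inclusion bodies, you can also unfold it in urea and repeat your refold with calcium and zinc present.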